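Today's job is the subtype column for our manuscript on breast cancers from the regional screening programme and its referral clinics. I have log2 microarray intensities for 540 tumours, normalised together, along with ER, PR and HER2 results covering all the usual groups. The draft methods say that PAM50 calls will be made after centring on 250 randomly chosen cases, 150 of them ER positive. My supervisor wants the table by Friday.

Would a reader following those methods recover my table? Probably not exactly. Subtypes overlap, and another 250 cases would nudge the medians enough to tip nearly tied tumours. Roughly 5% of labels could change, perhaps more on arrays.

So the median-centred calls will only serve to group the 540 tumours. For each gene, I'll take the mean original log2 value within every group, add those means and divide by the number of groups, leaving out Normal-like if it is sparse. I must not weight by group size, or the common subtypes will dominate. Then I'll subtract this new reference from the original values and reassign each tumour to the centroid with the highest Spearman correlation. Because the means draw on the full cohort, the starting sample hardly matters, and disagreement should shrink severalfold, to about 1% at best.

Before Friday, I'll compare ten complete runs pairwise and mark persistent switchers and close calls. The manuscript can then claim reproducibility, though that says nothing about biological truth.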